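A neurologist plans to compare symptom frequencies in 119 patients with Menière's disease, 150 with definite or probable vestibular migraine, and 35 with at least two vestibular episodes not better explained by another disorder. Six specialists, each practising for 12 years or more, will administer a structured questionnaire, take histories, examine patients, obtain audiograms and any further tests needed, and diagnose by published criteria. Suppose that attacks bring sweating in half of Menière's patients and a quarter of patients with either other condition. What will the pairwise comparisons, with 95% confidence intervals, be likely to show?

The precision of a difference between two proportions depends on both group sizes, with the smaller group usually contributing most of the uncertainty. Each group adds p(1 − p)/n to the variance, and the 95% interval extends about two standard errors either way. Diagnostic criteria can build in differences for symptoms that define a disease, such as hearing loss or headache, but sweating defines none of these groups, so it can be compared fairly.

Menière's disease should exceed vestibular migraine by about 25 percentage points, with an interval of roughly 14 to 36. It should exceed the third group by the same amount, with a wider interval of roughly 8 to 42. Even with only 35 patients, that second interval would exclude zero in about four studies out of five. Vestibular migraine and the third group should differ by about zero, give or take 16 points, which would not establish equivalence.

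The likely finding is therefore that sweating is significantly more common in Menière's disease than in either other condition, with no detectable difference between those two.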